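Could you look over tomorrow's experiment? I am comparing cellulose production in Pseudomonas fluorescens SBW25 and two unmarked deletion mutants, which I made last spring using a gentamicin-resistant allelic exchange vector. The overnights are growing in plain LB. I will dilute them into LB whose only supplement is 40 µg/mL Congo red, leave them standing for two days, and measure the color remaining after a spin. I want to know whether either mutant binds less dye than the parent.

Go ahead as planned. Gentamicin can precipitate Congo red and mimic binding when the two share a broth, but yours was used only during strain construction and appears in neither medium.

Start the strains at equal density, alongside dye-free cultures and cell-free dye medium. Break up the mats, spin at 14,000 × g for five minutes, and read at 490 nm against LB. Percent bound is 100 × [1 − (sample − dye-free culture)/cell-free dye medium]. Compare each mutant with the parent, normalizing to biomass if growth differs.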